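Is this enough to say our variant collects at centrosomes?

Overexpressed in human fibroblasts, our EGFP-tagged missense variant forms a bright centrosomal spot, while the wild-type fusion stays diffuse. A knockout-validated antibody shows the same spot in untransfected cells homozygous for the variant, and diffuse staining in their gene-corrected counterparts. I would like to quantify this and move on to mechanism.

Yes. When accumulation is seen only with an overproduced fluorescent fusion, the tag may be holding the mutant in place, even though the identically tagged wild type looks fine. You would then repeat both with an unrelated monomeric tag. But your untransfected cells already show the pattern with untagged protein at native expression, where EGFP cannot be responsible. Go ahead and divide mean centrosomal intensity by mean cytoplasmic intensity, subtracting background from each first. Compare genotypes across independent cultures, report the altered localization and start on the mechanism.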